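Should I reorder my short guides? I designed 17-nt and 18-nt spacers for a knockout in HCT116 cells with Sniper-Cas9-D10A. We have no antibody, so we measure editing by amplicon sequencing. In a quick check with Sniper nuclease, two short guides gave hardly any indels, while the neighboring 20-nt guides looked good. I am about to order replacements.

Best answer: Keep them for now. A truncated guide that barely works with the nuclease can still perform in a D10A pair, possibly because RuvC cutting is unnecessary or its partner compensates. Transfect all opposite-strand, PAM-out pairs within about 100 bp with Sniper-D10A, including short guides beside strong ones, in three independent replicates. Sequence across both nicks and rank by (indel fraction − background) / transfected fraction. Evidence for such rescue is limited, so it may not happen here, but replace a guide only when every pair containing it clearly trails.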